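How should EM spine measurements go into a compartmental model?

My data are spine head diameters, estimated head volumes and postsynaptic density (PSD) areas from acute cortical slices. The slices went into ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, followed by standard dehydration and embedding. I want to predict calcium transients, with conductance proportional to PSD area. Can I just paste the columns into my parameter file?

Multiply head diameters by 1.22 and head volumes by 1.81, and keep the PSD column as it is, until you have your own calibration for each structure. If you need head membrane area, its factor is 1.49. Don't extend any of this to necks.

Your protocol can make heads considerably smaller than high-pressure freezing would, without affecting PSDs, perhaps because protein scaffolds hold up better than cytoplasm. Paste in the raw numbers and the same calcium enters roughly half the space. Scale every column and your conductances come out about 50% too high.

Support for these values is thin, and other labs' findings are mixed, so try them on your own material. Split tissue from the same animals between your protocol and high-pressure freezing with freeze-substitution, and trace about 300 random heads from each. Find the area multiplier k that minimizes χ² between the distributions, then use √k for diameter and k^1.5 for volume. Assess PSD lengths on their own, and run the model both ways.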